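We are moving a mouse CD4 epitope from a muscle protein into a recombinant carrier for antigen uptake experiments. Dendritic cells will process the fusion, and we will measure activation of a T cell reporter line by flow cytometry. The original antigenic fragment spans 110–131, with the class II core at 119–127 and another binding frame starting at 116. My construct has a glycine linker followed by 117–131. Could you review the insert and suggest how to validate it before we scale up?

Extend the insert to 115–131 and put the linker before it. Native residues beyond P-2 can contribute severalfold to a free peptide's potency. A carrier does not necessarily make up for their loss, and you could still lose about twofold. Glycines supply length but lack the side chains, so they are only a partial substitute.

1. Count back four residues from P1. Your P1 is 119, so keep 115–118 native.
2. Retain 116 even though it anchors the other frame. Removing it can cost more than the competition does. Make an exception if testing shows a benefit or you need a single register.
3. Leave 119–127 unchanged, since stronger anchors can improve binding while sharply reducing recognition.
4. Build fusions starting at 110, 115, 116 and 117. Add a version of 115–131 with glycines at 115 and 116. Use the same carrier, linker, insertion site and C-terminal boundary throughout.
5. Titrate equally pure preparations side by side at matched molar concentrations, including empty carrier. Fit reporter response = baseline + (maximum − baseline) × dose / (EC50 + dose).
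6. Scale up a shorter insert only if it preserves both the EC50 and the maximum of the 110–131 fusion in repeated runs.

If the glycine version beats the 117 start, length matters. If native 115–131 beats the glycine version, side chains matter too. Suspect competition if disrupting the other frame improves activation, bearing in mind that changes to a fusion can also alter processing.

The four-residue default rests mainly on one epitope and one allele, and the separate roles of P-3 and P-4 are unresolved. Your series will show whether this epitope can tolerate less.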